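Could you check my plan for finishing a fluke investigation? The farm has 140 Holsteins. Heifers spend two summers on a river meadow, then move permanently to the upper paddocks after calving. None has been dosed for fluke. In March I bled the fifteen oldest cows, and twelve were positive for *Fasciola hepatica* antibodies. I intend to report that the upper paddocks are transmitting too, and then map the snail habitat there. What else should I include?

Hold that conclusion, because the river meadow could explain all twelve. Untreated heifer infections can apparently leave many cows seropositive years later.

Request numerical ELISA values, add second-season heifers and first-lactation cows, and plot against age. Test the cows' faeces for coproantigen and eggs. Moderate antibodies falling with age and scarce eggs favour surviving flukes, whereas sustained high antibodies, strong antigen and several shedders favour reinfection.

The evidence for this distinction is thin, so rebleed seronegative cows after their summer on the upper paddocks. Blame those paddocks if cows seroconvert with no other exposure, including while dry.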